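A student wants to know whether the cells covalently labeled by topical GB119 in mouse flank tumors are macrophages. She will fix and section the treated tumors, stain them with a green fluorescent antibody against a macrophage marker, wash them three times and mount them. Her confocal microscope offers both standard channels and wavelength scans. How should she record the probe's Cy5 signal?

1. Most people would start with the ordinary Cy5 channel. When might that be inadequate?

It may fall short in no-wash imaging, where intact and activated probe lie together. GB119 activated on tumor emits a spectrum shifted from that of intact probe, although this finding goes no further than a single case without quantification. In that setting, one records a reference for each form and checks whether separating them changes the result.

2. Do her slides contain that mixture?

They do not, because the sections are fixed and washed. Free probe is removed, while probe that has bound covalently stays with the cells. There is no pool of intact probe for an additional spectral component to describe, so recording a reference for it would not help her.

3. How should she proceed?

She should set the background with sections from a tumor given no probe, check bleed-through with singly labeled slides and hold the acquisition settings constant. She should then image GB119 in the standard Cy5 channel and count the fraction of labeled cells that also carry the macrophage marker.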